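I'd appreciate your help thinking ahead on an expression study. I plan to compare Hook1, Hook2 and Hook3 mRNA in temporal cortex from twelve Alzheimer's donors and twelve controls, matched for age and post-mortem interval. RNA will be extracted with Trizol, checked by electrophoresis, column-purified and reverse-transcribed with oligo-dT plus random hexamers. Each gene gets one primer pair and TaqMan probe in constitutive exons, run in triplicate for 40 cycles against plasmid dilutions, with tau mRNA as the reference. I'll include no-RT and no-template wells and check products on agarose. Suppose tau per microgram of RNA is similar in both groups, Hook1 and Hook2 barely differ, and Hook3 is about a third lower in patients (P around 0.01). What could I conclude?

One consideration is whether a single amplicon represents each gene. If Alzheimer's tissue spliced out a primer or probe site more often, Hook3 would appear lower with no change in total transcript. To explain the result, however, roughly a third of the normally detected transcripts would have to lose that site specifically in patients. The assays sit in constitutive exons, so splicing elsewhere leaves the count intact, and such extensive skipping of these exons is unlikely.

RNA quality could also differ despite matched post-mortem intervals, because agonal state matters too. Degradation would have to affect Hook3 considerably more than tau and the other two Hook transcripts. Electrophoresis should reveal substantial damage, while short amplicons and random hexamer priming limit sensitivity to moderate fragmentation. Stable Hook1, Hook2 and tau make this a poor explanation.

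The reference deserves thought because tau is mainly neuronal and diseased cortex loses neurons and gains reactive glia. A spurious one-third fall caused by the denominator would require tau to rise by about half, and would pull Hook1 and Hook2 down as well. Instead, tau per microgram is similar, so the decrease also holds against total RNA. That argues against wholesale loss of neuronal RNA as the cause, although bulk tissue cannot identify which cells contribute the change.

With clean no-RT and no-template wells and products of the expected size, the supported conclusion is that Hook3 mRNA is about a third lower in Alzheimer's temporal cortex, with no comparable change detected in Hook1 or Hook2. A P value near 0.01 would survive correction for three genes. This is an association at the level of tissue mRNA; whether Hook3 protein falls, or the change contributes to disease, remains a separate question.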